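Identical test conditions do not erase what cells have just been through. Azide slows the motion of particles inside yeast much more when added directly than when the same dose follows a sugar-free wash. Nobody knows why washing protects the cells, but a step that seems mere preparation changes the answer.

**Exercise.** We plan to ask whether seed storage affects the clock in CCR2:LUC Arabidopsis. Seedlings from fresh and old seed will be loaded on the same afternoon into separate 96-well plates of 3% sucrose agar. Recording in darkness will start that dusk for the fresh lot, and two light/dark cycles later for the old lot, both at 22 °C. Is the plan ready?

**Solution.** The groups reach one assay by different routes, and so may arrive in different states. Like the yeast's wash, the two days in the wells are a treatment given to only one group. They should make the old lot peak about two hours later and fade sooner, and seed storage would get the blame.

The plan needs changing, because light/dark cycles in the wells progressively weaken and delay later rhythms, for reasons still unknown. Put both lots on each plate, and stagger sowing so that each plate is loaded with six-day-old seedlings shortly before its starting dusk. When comparing robustness, report failed fits and include each as a relative amplitude error of 1.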